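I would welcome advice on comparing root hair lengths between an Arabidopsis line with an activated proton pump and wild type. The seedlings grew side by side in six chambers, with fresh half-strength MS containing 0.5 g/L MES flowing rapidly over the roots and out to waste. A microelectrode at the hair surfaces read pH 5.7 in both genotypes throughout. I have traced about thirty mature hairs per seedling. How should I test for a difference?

Activated pumps can distort this comparison when their acid accumulates in still, weakly buffered medium and shortens the hairs. That situation calls for a parallel set with 10 mM MES. Your flow carries the acid away, and both genotypes' hairs stayed at pH 5.7, so the ordinary comparison is appropriate.

Average the hairs within each seedling, because hairs on one root are not independent. Fit those means against genotype, with chamber as a block. Report mutant minus wild-type length with its confidence interval as the genotype effect under these conditions.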